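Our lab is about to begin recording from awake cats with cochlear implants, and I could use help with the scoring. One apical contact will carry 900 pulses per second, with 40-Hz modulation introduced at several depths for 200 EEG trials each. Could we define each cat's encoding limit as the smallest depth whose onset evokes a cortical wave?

That definition risks making your cats look less sensitive than they are. In adult humans with Cochlear Ltd implants stimulated apically, the onset wave is usually missing at 50–75% depth while activity locked to the modulation is usually present. Whether cats share this gap needs checking, so score both in the same trials, testing the complex 40-Hz Fourier coefficients with Hotelling's T². In each animal, also record full-depth modulation at 34, 37, 40 and 43 Hz. Divide the slope of unwrapped phase lag, in degrees per hertz, by 360 to obtain seconds of delay. Reject near-zero delays as implant artifact, and count clearly delayed locking as encoding.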